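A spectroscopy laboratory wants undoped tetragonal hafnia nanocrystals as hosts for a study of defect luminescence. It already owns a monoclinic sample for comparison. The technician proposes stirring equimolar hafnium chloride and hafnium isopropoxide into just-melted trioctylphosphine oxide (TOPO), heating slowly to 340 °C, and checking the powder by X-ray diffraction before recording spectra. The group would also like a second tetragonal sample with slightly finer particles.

**What will the proposal produce?**
It will produce monoclinic rods, probably because nucleation begins while the mixture is still warming.

**How should the technician get tetragonal particles?**
He should bring TOPO alone to 340 °C under argon, then add the dry, premixed solids in one go, with rapid stirring, a shield and hood venting. This skips the cooler growth stage.

**How should he make the finer sample?**
He should repeat the addition with the TOPO already at 390 °C. The dots come out slightly smaller and remain tetragonal, which diffraction should confirm.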